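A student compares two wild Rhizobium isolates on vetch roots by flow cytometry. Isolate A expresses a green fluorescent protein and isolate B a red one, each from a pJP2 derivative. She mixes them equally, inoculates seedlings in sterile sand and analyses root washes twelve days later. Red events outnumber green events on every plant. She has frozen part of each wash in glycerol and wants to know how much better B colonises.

**1. Does the colour ratio establish that B is better?**

No. The cytometer counts plasmid carriers. Despite their RK2 par genes, pJP2 derivatives are readily lost by some wild isolates, perhaps a quarter on limited evidence. If half of A's cells keep the plasmid and all of B's do, equal colonisers appear to differ twofold.

**2. Which controls does she need?**

She must measure each isolate's retention without antibiotic. She should grow each alone for about 20 generations, plate nonselectively and patch at least 100 colonies onto antibiotic. Above all, she should repeat this with singly inoculated vetch on day twelve, since culture may not predict roots. The resistant fraction is r.

**3. How does she recover the true ratio if either r is low?**

She should plate the saved washes nonselectively and identify nonfluorescent, sensitive colonies by strain-specific PCR, because they could be either isolate. Failing that, she can approximate A:B as (green/r for A)/(red/r for B), using plant values. Dividing by the starting ratio gives the competitive index. If both retain nearly 100%, her original ratio stands.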